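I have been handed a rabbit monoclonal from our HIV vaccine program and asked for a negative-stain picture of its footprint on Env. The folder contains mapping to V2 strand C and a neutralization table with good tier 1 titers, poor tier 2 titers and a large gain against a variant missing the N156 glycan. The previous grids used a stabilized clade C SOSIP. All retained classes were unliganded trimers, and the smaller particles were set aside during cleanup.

The gain without N156 is what catches my eye. A canonical apex antibody would usually lose activity. Since that glycan steadies the apex, and the tier pattern and strand C mapping agree, I suspect this antibody wants occluded-open Env. There the protomers turn outward without separating, and V1V2 still covers V3. More grids of the closed antigen would probably just give me more bare trimers.

First I will retrieve the discarded particles and reconstruct any Fab-protomer classes. Finding them would not prove that the Fab breaks trimers, because a free protomer simply has no neighbor in the way. I will place that map on closed and occluded-open models. Collisions confined to the closed one would justify a new antigen.

That antigen will be our soluble trimer with N156Q, with N160 and all other stabilization preserved. This is the change most likely to make whole complexes visible.

Can I use our PGT145 column? It suits CH505 N156Q carrying a chimeric gp41, E64K and A316W, but some N156 mutants barely bind PGT145 and yield more non-native particles. I will measure binding first. If it is poor, I can use 2G12 affinity, assuming our Env binds that. Either way, size exclusion follows, and I need to see intact trimers by EM before spending Fab.

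My first mixture will be 36 µg of Fab with 10 µg of trimer in 100 µL, left overnight at 22°C. Then I will dilute it, fix for five minutes with 0.08% glutaraldehyde, quench with Tris, concentrate and stain.

I will compare the map against both models and require the protomer reconstruction to match its epitope and approach angle. Parent plus Fab will test whether the glycan mattered, and mutant alone will check for spontaneous opening. The complex itself cannot tell me whether the Fab causes opening or captures it.

I am extrapolating from sparse, low-resolution macaque evidence in which strain could also contribute. If nothing binds, I will try another Env background and redo the purification checks.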